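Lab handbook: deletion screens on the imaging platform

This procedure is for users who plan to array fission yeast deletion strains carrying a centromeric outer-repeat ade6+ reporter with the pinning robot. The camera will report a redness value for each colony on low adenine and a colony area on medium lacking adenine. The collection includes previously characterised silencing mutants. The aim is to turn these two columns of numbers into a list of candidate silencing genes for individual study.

Use growth as the provisional basis of the list. With scoring by eye, the two readouts find strong defects about equally well, but intermediate growth is richer in known silencing genes. Selecting by colour nearly doubles the follow-up without adding known genes. This advantage is not established for automated colour scoring, so step 4 is essential.

1. Pin four colonies per strain, including wild type, clr4Δ and sir2Δ. The two mutants show what strong and mild defects look like.
2. After crossing in the reporter, incubate on selective PMG agar for five days at 32°C, then two days at 4°C. Check that sir2Δ separates from wild type, since you need to see partial defects.
3. Sort each measurement into four classes, from 1 for strong derepression to 4 for wild type, so that the readouts can be compared.
4. For each readout and class, divide the number of known silencing genes by the number of strains. Look hardest at the intermediate class. A precise redness value is not necessarily a better guide to silencing genes.
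5. Start with all strains in growth classes 1 and 2, whatever their colour. Extend class by class until known genes stop appearing, and confirm that mild mutants are included.
6. Measure native centromeric transcripts by RT-qPCR, because only about half of unannotated hits can be expected to derepress the repeats.
7. Retest negatives with ura4+ at the same site to identify ade6+-specific effects. Derepression of both reporters does not by itself confirm a hit.
8. Check hits and missed known genes by PCR, because some library strains retain the gene. Remake new hits as independent deletions before studying them.

Absence from the list does not exclude a gene, as growth misses some real factors, including SHREC components. Submit the growth list unless step 4 shows that the camera's colour scores do better.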